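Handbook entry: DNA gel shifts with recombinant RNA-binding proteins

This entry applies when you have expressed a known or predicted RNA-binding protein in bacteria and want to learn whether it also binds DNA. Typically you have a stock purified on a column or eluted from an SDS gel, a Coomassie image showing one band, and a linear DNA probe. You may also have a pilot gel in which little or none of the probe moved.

Always compare RNase-treated and mock-treated protein before recording weak or absent binding. Host RNA can mask DNA binding, and it can survive SDS boiling, electrophoresis and electro-elution alongside the protein.

1. Identify what the stock carries. Incubate three 500 ng samples for 30 minutes at 37°C with buffer, 2 units of DNase I, or RNases A and T1 (0.5 and 20 units). On stained 1% agarose, the enzyme that removes a band identifies it.

2. Treat one portion with the lowest RNase dose that clears the RNA, and mock-incubate another. Match their ages, because RNA can decay during refrigeration. Omit DNase, which would destroy the probe, and save RNase-free stock for RNA-binding controls.

3. Confirm that the treated protein is soluble and clean, because precipitation or leftover RNA can each produce another false negative. Centrifuge, then check the supernatant on gels for protein and RNA. After removing digestion products, expect an A260/280 around 0.5–0.7.

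4. If either check fails, try anion exchange or on-column washes with 4–8 M urea followed by refolding. Both can remove most RNA, although their effects on DNA binding are unestablished.

5. Titrate both portions together, since only this comparison shows whether the RNA matters. Begin with 0.1–0.8 µg protein and 10–15 ng DNA for 30 minutes at 37°C. These amounts suit a 3 kb probe, so adjust them to span the shift.

6. Run DNA alone and with each carried-over RNase concentration, because RNase A can bind DNA.

7. Run both portions without probe. Co-purified DNA can imitate a shift and may migrate more slowly after digestion.

8. Accept binding when free probe disappears with increasing protein and neither the protein-only lanes nor the RNase controls explain the shift.

How widely masking occurs is unknown. Digestion cannot rescue misfolded protein, and a shift establishes neither sequence specificity nor binding in cells.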